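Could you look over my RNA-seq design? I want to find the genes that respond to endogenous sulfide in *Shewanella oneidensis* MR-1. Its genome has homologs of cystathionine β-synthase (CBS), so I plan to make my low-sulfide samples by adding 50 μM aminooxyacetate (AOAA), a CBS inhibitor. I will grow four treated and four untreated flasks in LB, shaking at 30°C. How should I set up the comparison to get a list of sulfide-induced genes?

A culture's sulfide level reflects production minus consumption and other losses. MR-1's CBS homologs are annotated as cysteine synthases, which normally consume sulfide. Under your conditions AOAA raises H₂S release, and deleting *cysK* raises it too, so your comparison would be labeled backwards.

With homology alone, allow for either direction. Before extracting RNA, measure H₂S per unit of cell density with and without AOAA, keeping the signal unsaturated. Interpret a repeatable rise by comparing wild-type, *cysK* deletion and complemented strains, without crediting CBS. Assign your sequencing groups from the measured sulfide.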